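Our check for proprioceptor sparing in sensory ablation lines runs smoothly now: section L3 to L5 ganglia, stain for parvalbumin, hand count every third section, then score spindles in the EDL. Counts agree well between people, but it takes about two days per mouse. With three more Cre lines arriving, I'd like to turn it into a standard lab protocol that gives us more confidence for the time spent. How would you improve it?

I'd add thoracic ganglia and a back muscle, and automate the counting to make time. Proprioceptors differ molecularly by muscle target, so a driver can hit one group selectively. Trpv1-Cre, for example, recombines embryonically in some that supply back muscles, whose loss would barely change lumbar counts and leave the EDL normal. Check connections too, since surviving cell bodies can have damaged terminals.

1. Count T6 to T9 separately, and use existing data to test cheaper lumbar sampling. Recalculate results from L4 alone and from every sixth section, and adopt whichever adds little error relative to the variation between mice.
2. Scan slides with fixed settings and count with Cellpose or QuPath, followed by blinded review. Validate against hand counts from both genotypes, aiming for agreement within about 10%, and recheck each new line.
3. Report totals per ganglion, because losing other neurons inflates percentages. Add Runx3 when validating a line, since parvalbumin also labels some cutaneous mechanoreceptors and its expression can change.
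4. Stain whole-mount EDL and matched regions of erector spinae for VGLUT1 and neurofilament, scoring total spindles and the fraction with normal annulospiral endings. Bank thoracic and lumbar cord for VGLUT1 contacts on ChAT motor neurons, separating median (back) and lateral (limb) columns.
5. Add a beam or ladder test before perfusion for functional evidence.

Write the acceptance criterion in advance, for example a confidence interval excluding more than 20% loss at each level, and use your control variance to set group sizes. Extra mice usually buy more confidence than extra sections.

Each incoming line needs its own mapping, so check a reporter cross for parvalbumin overlap at both levels first, and reserve the full workup for those with overlap, reduced counts or a motor deficit.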